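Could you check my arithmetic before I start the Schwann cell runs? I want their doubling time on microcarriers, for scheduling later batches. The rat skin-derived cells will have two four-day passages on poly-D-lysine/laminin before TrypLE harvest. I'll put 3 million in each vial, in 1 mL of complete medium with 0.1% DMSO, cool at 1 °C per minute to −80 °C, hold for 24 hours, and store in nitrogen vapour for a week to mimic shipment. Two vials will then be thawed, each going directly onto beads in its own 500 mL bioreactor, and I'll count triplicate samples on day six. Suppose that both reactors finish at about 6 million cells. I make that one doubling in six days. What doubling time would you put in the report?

Going from 3 million to 6 million per reactor is one doubling, but that assumes all 3 million survive thawing and attach. Your freezing medium has 0.1% DMSO, about a hundredth of the usual 10%. That gives essentially no cryoprotection, and controlled cooling won't compensate, so I'd expect most cells to die. Since they go straight onto beads without a count, you wouldn't see the loss, and both reactors would share it.

How much would that shift things? If, for illustration, 10% survived and attached, reaching 6 million would take about 4.3 doublings, or roughly 33 hours each. At 1%, it would take about 7.6 doublings, or roughly 19 hours each. Any recovery lag is buried in there too, so the final count can't separate survival from growth.

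If 0.1% is a typo, correct it. Otherwise, freeze in 10% DMSO, count viable cells at thaw, and count attached cells on day one and through exponential growth. I wouldn't report a doubling time from this design, because six days would probably be a severalfold overestimate.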